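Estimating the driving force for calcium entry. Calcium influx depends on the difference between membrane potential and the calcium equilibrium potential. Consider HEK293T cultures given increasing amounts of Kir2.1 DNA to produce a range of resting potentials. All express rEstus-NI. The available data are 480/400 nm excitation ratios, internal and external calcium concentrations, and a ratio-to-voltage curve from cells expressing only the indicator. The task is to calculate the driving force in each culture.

The driving force is V − ECa, so any error in V passes directly into the answer. Reading V from the existing curve is unsafe because Kir2.1 changes the indicator as well as the potential. Expect rEstus-NI to lose about half its response at equal DNA masses. Strong expression can move its midpoint positive by tens of millivolts or flatten the response entirely. Each DNA dose may therefore have its own curve, and taking ratios does not cancel the effect.

1. Change the pairing, which matters most. Substitute a weakly interfering channel such as chicken Kir2.2, titrating DNA against electrode measurements of resting potential. If Kir2.1 is essential, use rEstus2s-A79W, whose single substitution removes most of the loss but slows it slightly.
2. Clamp cells from −120 to +80 mV without channel and at each dose. Normalize fluorescence to −120 mV.
3. Fit each cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), where A is amplitude, Vh is midpoint and k is the slope factor. Nearly flat curves give unreliable parameters.
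4. Compute ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). Proceed if losses and midpoint shifts are small.
5. Plot ΔF against current density at −120 mV. Greater scatter and weaker responses at larger currents suggest interference. For Kir2.1, the nonconducting V302M mutant separates this from clamp error, because it still suppresses the sensor.
6. Calibrate the excitation ratio against clamped voltage at matching channel expression. Image the new cultures and read V from the appropriate curve, avoiding its plateaus.
7. Calculate ECa = (RT/2F) ln([Ca]out/[Ca]in), where R is the gas constant, T is absolute temperature and F here is Faraday's constant. Subtract it from V.

These precautions concern overexpression. Interference at native Kir2.1 levels is plausible but unmeasured, and no effect on dyes or opsin-based indicators has been established.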